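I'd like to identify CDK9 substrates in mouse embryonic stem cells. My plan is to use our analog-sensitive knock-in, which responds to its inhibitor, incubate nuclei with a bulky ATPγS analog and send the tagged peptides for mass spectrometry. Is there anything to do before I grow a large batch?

Check labeling first, and be ready to express extra analog-sensitive CDK9. Inhibitor response doesn't guarantee adequate labeling. For CDK12 in HCT116 nuclei, supplementing the knock-in roughly quadruples candidates and uncovers its known substrate, though that benefit isn't established for your system.

Give equal amounts of knock-in and wild-type nuclei analog, alkylate, and blot for thiophosphate ester beside a working positive control. If the knock-in is far stronger and pilot mass spectrometry finds known substrates, use it alone. Otherwise, add kinase, confirm cyclin T binding, and validate hits by inhibiting cells without the added copy.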